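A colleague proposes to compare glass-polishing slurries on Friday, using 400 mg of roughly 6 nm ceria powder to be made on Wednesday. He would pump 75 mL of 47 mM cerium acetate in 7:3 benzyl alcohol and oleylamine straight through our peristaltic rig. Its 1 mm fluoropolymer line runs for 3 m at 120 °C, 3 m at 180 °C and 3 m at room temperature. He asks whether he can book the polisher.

As drafted, the plan puts Friday at risk, because that mixture clogs the line when it travels alone. Pumping water with it prevents the clog, and the fact that water boils in this rig is no reason to leave it out.

He should combine 1.5 mL/min of water with 2 mL/min of precursor at an unheated T-fitting, anchoring the outlet in a vented vessel behind a shield in the hood. His feed will then provide around 600 mg of washed, dried powder. He should make that change and book the polisher.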